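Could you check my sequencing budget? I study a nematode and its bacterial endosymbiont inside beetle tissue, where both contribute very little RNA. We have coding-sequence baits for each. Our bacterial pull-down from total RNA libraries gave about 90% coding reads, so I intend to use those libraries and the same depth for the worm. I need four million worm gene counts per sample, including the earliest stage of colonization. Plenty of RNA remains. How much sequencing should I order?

Go back to the RNA and split it. Keep total RNA for the bacterium, but capture the worm from poly(A)-selected libraries, provided the transcripts you want have tails.

Clean bacterial capture does not predict eukaryotic performance. From total RNA, multimapping rRNA can survive capture and leave only 20-30% of worm-mapped reads countable, with scarce targets faring worst. Selecting first should give about half.

Calculate reads as desired counts / (target-mapped fraction × coding fraction). Assuming a quarter of reads map to the worm, total RNA needs 4 million / (0.25 × 0.20), or 80 million reads. If selection raises that share to half, you need 4 million / (0.50 × 0.45), or about 18 million. Add an allowance for duplicates.

The evidence is thin and labs report mixed outcomes, so pilot your least colonized sample. Map against beetle, worm and bacterium together, keeping multimappers so repeated rRNA loci stay visible. Measure the target-mapped, coding, multimapping and rRNA fractions, then recalculate your order. Afterward, subsample the reads to confirm that gene detection levels off.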